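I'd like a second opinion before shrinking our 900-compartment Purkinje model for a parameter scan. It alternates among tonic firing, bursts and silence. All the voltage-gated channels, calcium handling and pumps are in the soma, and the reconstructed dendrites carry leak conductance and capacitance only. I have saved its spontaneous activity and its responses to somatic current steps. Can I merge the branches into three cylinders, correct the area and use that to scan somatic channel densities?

Yes, the standard reduction suits this model. Merging shortens a tree, and that causes trouble when firing depends on keeping a dendritic spike generator at a distance from the somatic one. Such models can lose a firing mode and may need a long, thin, active compartment to separate the two again. Your dendrites have only leak and capacitance, so there is no second generator to bring closer. They act as an electrical load, which ordinary merging approximates well.

Keep the soma as it stands and divide the branches into proximal, middle and distal groups. Replace each group with a cylinder of radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ, where rᵢ and lᵢ are the branch radii and lengths. Attach the chain directly to the soma. Divide the original dendritic area by the new area, and multiply dendritic leak density and specific capacitance by that number.

Then compare input resistance, the charging curve and the timing of the three phases with your saved runs. If they agree, go ahead with the scan.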